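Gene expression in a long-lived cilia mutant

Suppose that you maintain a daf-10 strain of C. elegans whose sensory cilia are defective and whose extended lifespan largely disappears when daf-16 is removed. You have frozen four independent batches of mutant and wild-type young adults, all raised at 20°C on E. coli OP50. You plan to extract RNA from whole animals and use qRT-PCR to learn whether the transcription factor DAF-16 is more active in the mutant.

The choice of transcripts largely decides the answer. DAF-16 activation raises some and lowers others, and in young adult daf-10 worms the DAF-16-like pattern consists mainly of decreases. For unknown reasons, sod-3 and mtl-1, the familiar reporters from daf-2 mutants, stay near wild-type levels. An assay limited to them invites a false negative.

First, choose repressed targets as the core of the panel. Expect dod-24, dod-17 and C32H11.4 at roughly a quarter of wild type, and ZK6.11, T19D12.4 and T24B8.5 at a third to a half. Add sodh-1 as a less certain induced candidate. Retain sod-3 and mtl-1 for comparison with a daf-2 positive control.

Second, use at least three biological replicates and several reference genes. Subtract the mean reference Ct from each target Ct to obtain ΔCt. Then calculate log2 fold change = −(mutant ΔCt − wild-type ΔCt). Average the induced and repressed classes separately. A concerted fall in the repressed class is consistent with activation even if nothing rises.

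Third, establish the cause. Many of these genes respond to pathogens, so keep bacterial conditions identical. Several also need DAF-12 for their repression, but discarding them would remove much of the signal. Instead, measure the effect of daf-10 in wild-type, daf-16 null and daf-12 null backgrounds, comparing each double mutant with its single null. Call a change DAF-16-dependent only if it shrinks without daf-16 and a two-way ANOVA on ΔCt shows a significant interaction.

Fourth, if the panel is flat, profile the transcriptome. Apply hypergeometric tests to raised and lowered genes separately, using several DAF-16 target lists plus DAF-12 and pathogen-response lists. Confirm new markers by qRT-PCR.

Finally, test the phenotype in each null background. DAF-12 affects expression in daf-10 animals yet is dispensable for their longevity.

This panel rests mainly on one allele at one age, so validate it in your strain. Whole-animal RNA may also conceal induction in individual tissues.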